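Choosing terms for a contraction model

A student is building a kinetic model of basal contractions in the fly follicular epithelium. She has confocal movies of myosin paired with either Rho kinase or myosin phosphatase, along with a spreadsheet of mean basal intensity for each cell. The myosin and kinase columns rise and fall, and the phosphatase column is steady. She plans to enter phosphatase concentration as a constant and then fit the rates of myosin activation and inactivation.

During a basal pulse, phosphatase gathers at the myosin patch at the expense of the surrounding surface, leaving the cell's mean almost unchanged. The spreadsheet therefore cannot show how much phosphatase the myosin encounters. Entering a constant could force the fitted rates to absorb a rhythm that the model has omitted.

Before fitting, return to the movies. Align each cell on its centroid and locate the strongest medial patch in its time-averaged myosin image. Anchor a small square within the patch's half-maximum contour, avoiding junctions. Measure both channels there and across the entire basal surface, correct for bleaching, and normalize to each trace's mean. Oscillation in the square alongside a steady total points to redistribution, provided an inert fluorophore does not behave likewise.

Obtain the period from the first autocorrelation peak after zero and the delay from the cross-correlation peak. Expect a cycle of six to seven minutes, with phosphatase roughly a minute behind myosin. Fit the model to these local traces, remembering that fluorescence reports abundance and does not directly measure enzyme activity.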